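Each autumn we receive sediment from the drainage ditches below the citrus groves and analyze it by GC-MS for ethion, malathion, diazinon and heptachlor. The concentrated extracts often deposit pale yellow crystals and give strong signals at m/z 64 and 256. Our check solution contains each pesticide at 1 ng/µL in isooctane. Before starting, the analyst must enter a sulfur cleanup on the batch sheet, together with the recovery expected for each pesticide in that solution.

These four targets are the very pesticides that EPA Method 3660B says copper can degrade. Its caution applies to fine powder, however, and using it to forecast recovery from granules can put you tens of percentage points too low.

1. Enter high-purity copper granules, 10–40 mesh, as the cleanup. Tetrabutylammonium sulfite takes more effort and offers no overall gain in recovery.
2. Enter about 85–90% for all four pesticides. Grading them by reactivity would overstate their differences.
3. Clean the metal with concentrated hydrochloric acid to expose a reactive surface. Remove acid and then moisture with three rinses of ultrapure water, three of methanol and three of dichloromethane.
4. Dose by the half teaspoon until the latest addition remains untarnished, showing that copper is in excess. Leave refrigerated overnight, and add more if it blackens.
5. Treat the check solution in triplicate, then add internal standard so that it escapes treatment. Report 100 times the treated-to-untreated ratio of normalized responses.
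6. Include a treated blank and a spiked ditch extract, subtracting native residues, and confirm that the sulfur signals vanish. The forecast rests on limited evidence from solvent alone.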